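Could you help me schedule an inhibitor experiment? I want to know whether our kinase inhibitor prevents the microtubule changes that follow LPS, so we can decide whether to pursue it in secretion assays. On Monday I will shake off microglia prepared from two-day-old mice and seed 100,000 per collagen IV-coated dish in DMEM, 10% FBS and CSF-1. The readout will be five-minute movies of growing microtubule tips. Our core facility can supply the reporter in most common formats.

Serum-grown neonatal mouse microglia are permissive to standard AAV-DJ, and even single-stranded vectors express in one to two days. You can therefore finish that same week, without the special capsid, mRNA or long incubation usually assumed for microglia.

Request the eGFP plus-tip reporter under CBh in AAV-DJ. On Tuesday, add 5 × 10^4 genomes per cell. Each dish needs 5 × 10^9 genomes, or 2.5 µL at 2 × 10^12 per mL.

On Thursday, expect modest, homogeneous fluorescence, and resist dosing higher for brightness. Film the baseline, then apply inhibitor or vehicle, each with and without 5 µg/mL LPS. Score outward growth at about one hour and track numbers at four.

Treat this first week as a pilot, since other groups have had uneven results. Include threefold lower and higher doses and count expressing cells. Confirm by qPCR that virus alone leaves Il1b, Nos2 and Ptgs2 at untreated levels, as expected. Transduced vehicle controls must also respond to LPS, or a flat inhibitor result will mean nothing.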